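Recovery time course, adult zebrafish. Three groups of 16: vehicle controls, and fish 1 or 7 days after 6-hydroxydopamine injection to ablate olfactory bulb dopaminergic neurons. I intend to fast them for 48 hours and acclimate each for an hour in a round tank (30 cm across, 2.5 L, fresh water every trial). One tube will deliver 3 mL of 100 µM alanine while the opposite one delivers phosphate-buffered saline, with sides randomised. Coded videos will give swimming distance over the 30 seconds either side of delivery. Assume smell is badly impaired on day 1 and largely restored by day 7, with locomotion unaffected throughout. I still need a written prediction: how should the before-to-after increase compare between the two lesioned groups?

I'll start with the dose. Three millilitres of 100 µM alanine is 0.3 µmol, giving 0.12 µM once mixed into 2.5 L. Mixing will be incomplete within 30 seconds, so I expect a plume of roughly 1–10 µM, comfortably above olfactory thresholds of roughly 0.01–0.1 µM. Could fish miss it? Swimming at a few centimetres per second, they cover a metre or so in that window, so most should meet it in a 30 cm tank.

Could taste stand in for smell? Fish can taste alanine, and one passing the outlet might do so. But to erase the difference, taste would have to drive nearly the full search response during brief encounters with a diluting plume. In zebrafish, searching prompted by dilute amino acids depends mainly on smell, while taste chiefly governs snapping and swallowing. I would expect a small residual response at most.

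My prediction is that the before-to-after increase in swimming distance will be clearly larger on day 7 than on day 1. Day 1 fish should show little increase, while day 7 fish should approach the vehicle controls, with similar baseline distances in all three groups.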